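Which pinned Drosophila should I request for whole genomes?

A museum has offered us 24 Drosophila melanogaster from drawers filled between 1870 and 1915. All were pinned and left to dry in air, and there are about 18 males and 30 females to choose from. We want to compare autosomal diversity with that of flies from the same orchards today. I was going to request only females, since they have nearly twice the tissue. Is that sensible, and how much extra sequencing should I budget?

**Best answer**

Take all 18 males and just six females. In tiny air-dried insects, preservation appears to count for more than starting mass, and weak libraries come mainly from the larger sex. A bigger body may dry more slowly and so decay for longer, and good storage afterward cannot repair that. A male that weighed 1 mg alive can still give a good genome at this age. His single X, covered at half depth, is no drawback for your question.

1. **Set the reserve.** Multiply each sex's count by its expected weak fraction and add the products. Use one third to one half for females and a precautionary tenth for males. Your selection gives 2 to 3 plus 1.8, or four to five weak libraries, whereas 24 females would give eight to twelve. Hold most of the reserve for the six females.
2. **Extract gently.** Soak each whole fly in lysis buffer with proteinase K for two hours at 56°C, without shaking. Inserts will be near 50 bp, so order paired 50 bp reads.
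3. **Run a shallow pilot.** Reallocate reads according to insert length, mapped fraction and duplication. Insert length tells you more about eventual breadth than depth.
4. **Sequence fully.** Flag anything below 10× depth or 80% breadth, and top it up if unique molecules remain. If it stays weak, call the most frequent base at each site and count one allele, which usually keeps it usable.
5. **Check the genomes.** X depth divided by autosomal depth should be about 1 in females and 0.5 in males. If variants unique to one genome are about 60% A/T or more, against roughly 55% in modern flies, suspect deamination and omit them from analyses sensitive to rare alleles.

The evidence is thin, the drying explanation is untested, and results differ between labs. Compare autosomal quality between the sexes within each of your collections before relying on these fractions.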